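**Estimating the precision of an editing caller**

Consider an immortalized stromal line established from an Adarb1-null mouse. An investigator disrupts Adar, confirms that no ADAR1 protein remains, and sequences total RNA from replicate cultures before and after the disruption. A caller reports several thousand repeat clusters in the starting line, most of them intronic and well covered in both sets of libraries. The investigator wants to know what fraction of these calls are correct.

An ADAR1 knockout misleads as a negative control when ADAR2 continues editing intronic repeats. These cells, however, lack Adarb1, the ADAR2 gene, so disrupting Adar removes their last active ADAR. The standard knockout comparison is appropriate.

Measure G/(A+G) for each cluster. Count a fall of at least 85% as true and an essentially unchanged level as false. Report precision as true/(true + false), listing intermediate cases separately. Because reports of residual editing disagree, confirm that independent calling in the knockout yields no excess of editing-type clusters over C-to-T and G-to-A controls.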